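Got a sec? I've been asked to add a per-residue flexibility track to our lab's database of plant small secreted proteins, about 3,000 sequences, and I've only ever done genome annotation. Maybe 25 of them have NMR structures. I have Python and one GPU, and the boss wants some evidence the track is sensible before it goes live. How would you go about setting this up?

I'd run an existing predictor and save the NMR structures for validation. First remove signal peptides with SignalP 6.0 and mark known propeptides, keeping a mapping to precursor coordinates, much as you would between transcript and genome.

Then run local ColabFold on the mature sequences, allowing days to a couple of weeks, and metapredict for disorder, which takes minutes. Start with disorder as the main track, labelled as predicted, with pLDDT alongside. Low pLDDT means low model confidence, which can reflect few homologues as well as flexibility. Flag cysteine-rich proteins, whose disulfides can mislead sequence predictors, and very short peptides, where neither score is dependable.

Pilot this on the 25 first. Superimpose each ensemble on its ordered core, calculate per-residue C-alpha fluctuation with MDAnalysis, and match residues by sequence alignment. Report Spearman correlation per protein, with and without termini, reversing pLDDT so that high means flexible. Expect moderate agreement (about 0.7 would be excellent), since ensemble spread also reflects sparse data.

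Merely finding loops earns a positive correlation, and disorder scores may add little more. Compare against a baseline of PSIPRED secondary structure (helix = 1, strand = 2, coil = 3), using a Wilcoxon signed-rank test on the paired correlations. Promote pLDDT to the main track if it does clearly better than disorder. If neither beats the baseline, test a dynamics predictor such as DynaMine (also reversed) before calling any track flexibility.

Give your boss that comparison and three overlays, including a poor one. Mention that 25 proteins can miss a small gain, and that solved structures favour well-folded families, so the evidence says less about your disordered peptides.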